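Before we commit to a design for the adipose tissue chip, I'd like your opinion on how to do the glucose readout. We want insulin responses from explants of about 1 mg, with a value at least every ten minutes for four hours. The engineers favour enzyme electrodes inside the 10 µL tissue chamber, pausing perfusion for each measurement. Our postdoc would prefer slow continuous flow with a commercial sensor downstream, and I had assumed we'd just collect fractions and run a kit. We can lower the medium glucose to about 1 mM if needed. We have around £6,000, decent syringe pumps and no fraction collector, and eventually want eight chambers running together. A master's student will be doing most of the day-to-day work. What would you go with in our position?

I'd collect fractions and run a fluorescent kit, but shrink the chamber first. Your main difficulty is signal. Assuming uptake of around 1 nmol per hour, an explant removes under 2% of the glucose from 10 µL of 1 mM medium in ten minutes. Electrode drift could swamp that, and flowing slowly enough to increase depletion would blur your time course.

Aim for a 2 to 3 µL chamber perfused at 0.3 µL/min with 1 mM glucose, giving roughly 5% depletion. Use short, narrow outlet tubing and collect under oil, moving a strip of eight tubes every ten minutes. That's 192 samples per run, manageable for a student and affordable if you can borrow a plate reader. Assay in triplicate against a tissue-free channel, and record an hour's baseline before adding insulin. Measure lactate too, since a rise from near zero is easier to detect.

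Before building anything, incubate explants in 10 µL for an hour, with and without 100 nM insulin, to get your real rates. If depletion is too small, pool several explants or measure tritiated water release from labelled glucose.

A downstream sensor becomes attractive if depletion exceeds about 10% and you tire of collecting, though eight could exhaust your budget. I'd only choose integrated electrodes if someone experienced can take on their development. Oxidase electrodes usually detect the peroxide their enzyme makes, which can accumulate during pauses and mask uptake. This varies between setups, so the engineers would need to check with an enzyme-free electrode and tissue-free chambers.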